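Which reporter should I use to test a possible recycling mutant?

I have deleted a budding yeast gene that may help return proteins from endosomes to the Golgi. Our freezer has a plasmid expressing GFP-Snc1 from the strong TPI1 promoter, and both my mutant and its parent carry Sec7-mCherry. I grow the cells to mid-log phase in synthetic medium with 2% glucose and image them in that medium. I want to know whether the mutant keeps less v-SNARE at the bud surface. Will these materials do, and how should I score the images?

Use the GFP-Snc1 plasmid and Sec7-mCherry strains you already have, and run the standard recycling assay.

Snc1 becomes a misleading location reporter when it is expressed at low levels, especially during acetate starvation, where it goes diffuse while Snc2 remains on bright puncta. Starvation can also release peripheral Golgi proteins, which would make Sec7 need validation. Your cells are growing in glucose right through imaging, and your promoter is strong, so neither concern applies.

1. Transform the parent and mutant with the same plasmid, and pick several independent transformants of each. Include a known recycling mutant, such as an RCY1 deletion, if you have one.
2. Grow them under selection to the same mid-log density, mount them in their glucose medium, and image promptly.
3. Look at the parent first. You should see GFP enriched at the bud membrane, along with some internal dots.
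4. Take whole-cell stacks in both channels, using identical settings for all strains and avoiding saturated pixels.
5. With the genotypes hidden, score the fraction of cells showing polarized surface signal. Compare cells with similar bud sizes, because the pattern changes through the cell cycle.
6. In a central section, subtract background and divide plasma membrane fluorescence by total cell fluorescence. Summarize this ratio for each independent culture, then compare the strains.
7. Use Sec7 to see how much of the internal GFP lies at the trans-Golgi network.

Less surface signal and more internal signal would be consistent with a recycling defect. A block in delivery to the surface can look similar, so check an endocytosis-defective Snc1 variant, which should still reach the plasma membrane if only recycling is impaired. Finally, restore the deleted gene and confirm that the normal pattern returns.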